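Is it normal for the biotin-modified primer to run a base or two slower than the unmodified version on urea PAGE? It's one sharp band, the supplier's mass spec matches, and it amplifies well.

Yes, that's normal. Biotin and its linker add bulk with little extra charge, so the primer typically runs as though it were a nucleotide or two longer, sometimes more with a long spacer.

With one sharp band, a matching mass and good amplification, you can use it as it is. Just expect the biotinylated strand of a short PCR product to run slightly slow on denaturing gels as well.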